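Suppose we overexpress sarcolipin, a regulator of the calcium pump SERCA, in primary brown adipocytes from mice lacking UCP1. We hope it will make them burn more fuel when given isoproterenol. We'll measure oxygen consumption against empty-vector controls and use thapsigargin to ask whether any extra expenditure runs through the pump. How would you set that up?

Get the instrument reading first. In these knockout cells, thapsigargin raises the floor, resting respiration, while the isoproterenol peak stays up. Measure from that raised floor and you'll think you've blocked something. We can't assume sarcolipin cells behave identically, so watch both groups.

Record rest, inject drug or vehicle, watch for an hour, then stimulate. Now subtract twice, taking the peak minus the old floor and the peak minus the new one. Show both answers. Then try SERCA2 knockdown and, separately, calcium chelation, and credit the pump only if those tests back you up.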